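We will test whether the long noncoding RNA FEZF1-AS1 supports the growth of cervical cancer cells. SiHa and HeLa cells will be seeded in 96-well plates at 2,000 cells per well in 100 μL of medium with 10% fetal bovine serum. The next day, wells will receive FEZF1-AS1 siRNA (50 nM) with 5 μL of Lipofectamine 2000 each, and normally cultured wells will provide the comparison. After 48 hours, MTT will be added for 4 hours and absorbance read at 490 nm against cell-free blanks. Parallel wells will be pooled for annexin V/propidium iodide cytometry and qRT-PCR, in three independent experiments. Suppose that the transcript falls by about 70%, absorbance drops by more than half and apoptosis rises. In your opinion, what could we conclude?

The number I would look at again is the 5 μL of Lipofectamine 2000. A 96-well transfection normally uses roughly 0.2 to 0.5 μL per well, and 5 μL is what you would put in a six-well dish holding about 2 mL. You would be giving ten to twenty-five times the usual amount to only a few thousand cells, with no medium change described. With just 5 pmol of siRNA per well, much of that cationic lipid would be in excess and free to damage membranes.

To explain your result, the delivery alone would have to halve the viable cell signal and raise annexin V staining. At a normal dose, I would expect a modest loss, perhaps 10 to 20% as a rough estimate. At this dose, losing more than half is likely, and you could lose nearly everything. Your comparison wells receive neither lipid nor RNA, so all of that damage would be credited to silencing. Seeing it in both lines and all three experiments wouldn't help, since toxicity is reproducible too.

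The 70% fall in transcript would be consistent with knockdown, but it wouldn't show that knockdown caused the death, and expression measured in badly stressed survivors is itself uncertain. A single siRNA can also impair growth through off-target effects, although that is secondary to the lipid here.

You could conclude only that the transfection mixture reduces viability and increases cell death, most likely through lipid toxicity. Whether FEZF1-AS1 supports growth would remain open. Check whether 0.5 μL was intended, then titrate around 0.1 to 0.5 μL to find a dose that gives knockdown while leaving control cells healthy. Compare at least two independent siRNAs against a non-targeting siRNA at the same lipid dose, with lipid-only wells alongside. A growth deficit against that control would support your hypothesis.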